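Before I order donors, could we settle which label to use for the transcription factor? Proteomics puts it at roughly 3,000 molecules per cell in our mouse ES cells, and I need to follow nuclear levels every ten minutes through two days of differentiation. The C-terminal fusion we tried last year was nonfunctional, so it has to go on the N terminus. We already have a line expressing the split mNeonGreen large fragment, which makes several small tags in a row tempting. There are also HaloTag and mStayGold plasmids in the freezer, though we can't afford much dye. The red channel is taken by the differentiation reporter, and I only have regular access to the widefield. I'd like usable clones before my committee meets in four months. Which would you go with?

I'd go with mStayGold on the N terminus. It's bright, stable enough for your roughly 290 time points, and needs no dye. Tandem split mNeonGreen depends on complementation and on large-fragment expression, which could change during differentiation and masquerade as a change in your factor. Repeating the unmodified mNeonGreen3A strand also adds little signal, probably because the copies stick together, so you'd need to trim each Asp-Met-Met tail and test redesigned arrays before ordering donors.

The main risk with mStayGold is background, since 3,000 molecules spread through a nucleus is dim on a widefield. Use glass, low-fluorescence medium, a high-NA 40x objective and 2x2 binning, starting with gentle 300 to 500 ms exposures. Image untagged cells alongside, and check that illuminated cells still differentiate normally.

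Insert the tag at the start codon with a flexible linker of 10 to 15 residues and roughly 800 bp homology arms, making sure the donor destroys the guide site. Sort on a cotransfected marker and screen by PCR, because the tag may be too dim to sort. Aim for two or three homozygous clones, and check protein level and target gene expression, given last year's failure. Ten to twelve weeks is realistic.

Order a HaloTag donor with the same arms as insurance, and image the edited mStayGold pool before picking clones. If no nuclei stand out despite confirmed editing, switch to Halo with JF646 or JFX650, where autofluorescence is much lower. Keeping 50 to 100 nM in small wells uses very little dye.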